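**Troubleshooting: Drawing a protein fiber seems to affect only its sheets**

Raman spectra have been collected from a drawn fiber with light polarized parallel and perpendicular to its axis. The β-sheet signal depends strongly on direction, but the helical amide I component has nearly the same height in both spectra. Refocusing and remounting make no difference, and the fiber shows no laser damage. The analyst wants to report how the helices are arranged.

**Possible causes.** The helices may be random, or two aligned types may be masking each other. With P = (I∥ − I⊥)/(I∥ + I⊥), ideal axial α-helices give about +0.7 in amide I and −0.5 in amide III. For 3₁-helices, expect about −0.7 and +0.9. Comparable contributions therefore erase the amide I contrast while leaving some in amide III.

**Remedy.** Let the other helical bands decide.

1. Extend the fit to 1150–1750 cm⁻¹. Treat both spectra together, retaining relative intensities and using Gaussian–Lorentzian profiles with common centers, widths and shapes.
2. Model amide I with coil at 1640, helix at 1658, sheet at 1671, and turns at 1684 and 1698 cm⁻¹.
3. **Include 1266, 1241 and 1416 cm⁻¹.** Allow roughly six amide III peaks in total, plus the neighbors of 1416.
4. Obtain P from each pair of heights. Assess uncertainty through repeat spectra and around 15 restarts, altering initial centers and widths by ±5 cm⁻¹ and heights by 10%.
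5. Verify that coil is unpolarized and that the sheet bands have similar magnitudes, negative in amide I.
6. Test whether the 1266 cm⁻¹ value withstands changes in adjacent widths.

**Interpretation.** An isotropic 1658 band with clearly polarized 1266 and 1416 bands indicates oriented helices, probably a mixture. Opposite amide I and III signs identify the dominant type from the values above, provided alignment is axial. "Consistent with random" requires every helical band to be near zero with little uncertainty. Other outcomes are inconclusive, including polarization at 1241 alone, which aligned sheets can produce.

**Cautions.** This masking has been inferred from sparse evidence. Polarized infrared near 1265 cm⁻¹ offers a separate test of orientation, and solid-state ¹³C NMR can support the presence of both types. The Raman pair cannot give composition and alignment independently, presumes symmetry around the axis, and may overlook certain tilts.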